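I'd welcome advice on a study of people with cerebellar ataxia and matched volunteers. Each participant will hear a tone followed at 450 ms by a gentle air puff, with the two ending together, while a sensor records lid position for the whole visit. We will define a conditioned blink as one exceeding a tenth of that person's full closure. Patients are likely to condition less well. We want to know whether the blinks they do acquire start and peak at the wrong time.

Most people would start by averaging each person's latencies and testing patients against volunteers. Keep that comparison, but recognize that it treats every detection as a learned blink. Mouse work gives anecdotal reason to doubt this at so low a threshold, because small random movements seem to cross it too. One guess is that they make up more of a poor learner's responses and create the look of bad timing. Whether that happens in people is an open question, which your recordings can help answer.

Begin with a scatterplot of amplitude against latency for each group, once for onset and once for peak. You want to see whether patients differ in blink size, in timing among blinks of equal size, or in both.

Then model the single-trial latencies with group as a predictor and participant as a random effect. Run the model again with each blink's amplitude added, and check that its answer resembles what you see among large, comparably sized blinks from both groups. This is a practical approach with no claim to being the best. In particular, patients' small blinks could be underdeveloped learned responses, and adjustment could then remove part of the very deficit you are studying.

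For that reason, measure how often the detector fires without a stimulus. Use stretches free of tones and puffs, with exactly the same threshold, window duration and any steady-lid requirement. Avoid pre-tone periods already accepted for being still, since they will understate spontaneous movement. Divide this rate by the rate on tone trials to approximate each group's false fraction.

Should that fraction be substantial, first refit at a higher threshold. Nobody can promise that this helps, so check that the stimulus-free detections drop out and that enough patient blinks survive for a comparison.

Where both models tell the same story, use your usual analysis. Where they conflict but false detections are uncommon, stay with the unadjusted model. Where patients have the greater false fraction and adjustment shrinks the difference, present the adjusted model first, together with the unadjusted one.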